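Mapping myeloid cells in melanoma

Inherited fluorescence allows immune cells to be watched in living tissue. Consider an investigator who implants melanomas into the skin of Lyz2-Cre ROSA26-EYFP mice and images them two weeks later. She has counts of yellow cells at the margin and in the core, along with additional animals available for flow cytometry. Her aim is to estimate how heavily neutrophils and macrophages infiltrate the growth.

Such counts cannot be interpreted until the visible share of each population is known. Borrowing the 60–80% neutrophil labeling of healthy blood could understate infiltration severalfold. In mammary tumors, coverage can be as low as a fifth of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells, even with homozygous Cre. Evidence across laboratories is mixed, and melanoma requires its own measurement.

At the imaging endpoint, digest margin and core separately. Identify each population by surface markers, then determine its EYFP-positive fraction against a Cre-negative tumor-bearing control. Examine blood and lung from the same mice. Almost complete labeling of alveolar macrophages confirms a working driver and reporter, however sparse the tumor signal. To distinguish absent recombination from faint fluorescence, test genomic DNA from sorted positive and negative cells.

For an identified cell type, total cells equal labeled cells divided by the labeled fraction, provided both are measured with comparable sensitivity. The visible minority may behave differently from the rest, so use antibody staining to map the entire population.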